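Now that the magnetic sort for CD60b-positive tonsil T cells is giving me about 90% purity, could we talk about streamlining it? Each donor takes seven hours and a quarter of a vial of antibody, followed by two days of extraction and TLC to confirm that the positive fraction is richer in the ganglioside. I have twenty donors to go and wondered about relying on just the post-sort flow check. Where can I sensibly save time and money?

Yes, rely on flow for routine donors, provided TLC has shown enrichment in about three independent sorts. Repeating it each time adds little unless ganglioside content is itself an endpoint.

- Freeze washed positive and negative pellets at −80°C from everyone, then extract three or four donors in one batch. Also check after a lot change or an odd result, since flow cannot distinguish the ganglioside from similar glycoprotein epitopes.
- Try half and a quarter of your current antibody amount on small aliquots, keeping cell density constant. Judge recovery as well as purity, because dim cells are lost first.
- Sort only the cells you need, plus a margin, scaling down antibody, beads and volume together.
- Cryopreserve mononuclear cells and sort two to four donors in parallel, after one fresh versus thawed comparison that includes your downstream assay. If thawing changes the result, stay with fresh cells.

Keep the cell straining, cold buffers and any second column pass, as these protect purity cheaply. For flow, check CD3, CD60b and viability in the input and both fractions, with a cutoff set beforehand, such as 85% purity. Pass failing samples over a fresh column. Settle the changes on spare cells first so that all twenty donors get the same protocol, ideally with one antibody lot.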